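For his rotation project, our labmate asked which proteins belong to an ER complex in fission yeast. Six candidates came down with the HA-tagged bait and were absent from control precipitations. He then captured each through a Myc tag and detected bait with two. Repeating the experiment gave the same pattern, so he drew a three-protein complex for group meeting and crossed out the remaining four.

Run all six candidates beside the bait on a native gel, using mildly solubilized crude membranes, and blot for both tags. Any that consistently share the bait's position qualify as subunits, given the specific recovery he already has. Crossing out four was unjustified, because bona fide members can fail in reverse however often the experiment is repeated.

The blots are interpretable only with an untagged strain tested against each antibody. Otherwise, a bulky species recognized nonspecifically by anti-HA could pass for the complex in every lane.

An empty candidate lane calls for progressively less detergent, which may preserve a subunit that was being pulled off an otherwise intact assembly. Until he has tried that, he should hold off on new tags, exclusions and the label "associated only."

This approach has an uneven record across laboratories, and a tightly bound client could pass it. He should confirm that his complex holds together during electrophoresis, then see whether depleting an established member removes questionable native bands, with a denaturing blot to track total protein.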